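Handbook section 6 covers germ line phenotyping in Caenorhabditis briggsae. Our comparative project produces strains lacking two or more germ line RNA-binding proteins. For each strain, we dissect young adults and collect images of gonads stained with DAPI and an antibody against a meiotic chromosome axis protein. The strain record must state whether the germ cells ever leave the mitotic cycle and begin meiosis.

1. Never record a block from a blank axis stain alone. Losing RNA regulators can erase a marker while entry continues, as happens with HIM-3 in C. elegans gld-1 gls-1. Whether this occurs in C. briggsae needs testing.
2. Stain for phosphorylated SUN-1 and REC-8 as independent readouts. Validate both antibodies in wild-type C. briggsae, because they may not cross-react.
3. Record entry where nucleoplasmic REC-8 drops, crescent nuclei appear and a zone of nuclear envelopes carries phospho-SUN-1. Their agreement outweighs one missing marker.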